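Weak lipid labelling in fibroblasts fed carbon-13 galactose might be read as a sluggish pathway. If glucose has been lowered to favour the tracer, however, the medium may be responsible. These cells burn galactose poorly, and probably lack the energy and materials to make much lipid.

Poor secretion of the protein Hedgehog from fly cells invites a similar misreading, that it simply clings to membranes. Yet its maturation uses up cholesterol, which these cells must import, and heavy production can outrun the supply in complete medium. Both readouts partly report diet while seeming to report ability. We ask users to keep this in mind with requests like the following.

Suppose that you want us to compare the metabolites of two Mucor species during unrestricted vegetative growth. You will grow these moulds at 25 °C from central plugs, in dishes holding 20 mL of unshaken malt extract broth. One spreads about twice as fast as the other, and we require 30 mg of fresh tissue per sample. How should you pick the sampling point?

Here, too, demand rises with nothing to show that supply keeps up, and a single missing ingredient can reshape metabolism amid plenty of fuel. Malt sugar could remain after the amino acids have become limiting, as cholesterol does for fly cells. Oomycete mats in rye broth can consume half their free amino acids by 20% coverage, and continue gaining weight once the rest is gone. For Mucor this is only a suspicion, but such a shortage could invent or erase a species difference.

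Because the supply changes as the mat grows, we recommend staging by spent broth, using size only for scheduling. Hold broth batch and depth constant, and sample each species from 10% to 80% coverage. Measure free amino acids, ammonium and sugar against uninoculated broth, which should reveal what runs out first. Provisionally harvest while at least half of that nutrient remains, at similar levels for both species. Pool small mats to reach 30 mg, and submit frozen, filtered broth from every dish.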